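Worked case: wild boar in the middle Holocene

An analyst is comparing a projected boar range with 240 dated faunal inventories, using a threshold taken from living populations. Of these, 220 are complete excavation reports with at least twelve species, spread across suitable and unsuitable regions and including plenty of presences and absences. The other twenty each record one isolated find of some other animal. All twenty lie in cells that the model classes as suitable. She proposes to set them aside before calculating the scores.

The location of the twenty isolated finds settles the matter. Because all fall in predicted-suitable cells, none is a true negative. Each currently counts against the model as a false positive, although one find of another animal says almost nothing about boar.

A richness requirement can depress specificity when the sparse sites lie mainly in predicted-unsuitable regions, since their removal takes away absences that the model classified correctly. No such absences are lost in this case, and the analyst should proceed as proposed.

She scores the 220 complete inventories in the ordinary way. Specificity is d/(b+d), where d counts true negatives and b counts false positives. The exclusion reduces b by twenty and leaves d alone, so specificity rises. No boar record is removed, so sensitivity is unchanged. The true skill statistic, which is sensitivity plus specificity minus one, rises accordingly.

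Her report should give the exclusion rule, with counts and prevalence before and after. It should attribute the higher score to the removal of uninformative absences, since the predictions themselves are the same.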